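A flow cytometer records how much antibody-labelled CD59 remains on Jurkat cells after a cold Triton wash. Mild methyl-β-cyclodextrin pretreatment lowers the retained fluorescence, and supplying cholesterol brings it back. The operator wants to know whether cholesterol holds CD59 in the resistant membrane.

Retained fluorescence reflects lipid packing, which depends on several lipids that cyclodextrin extracts. The signal can therefore drop alongside phosphatidylcholine and sphingolipid shares while bulk cholesterol looks constant. Extra cholesterol may repair packing regardless of what left, so neither rescue nor a cholesterol assay alone identifies the loss.

Hence, quantify all three classes per milligram of membrane protein in detergent-free aliquots of every condition, and compute 1 − treated/vehicle. Credit cholesterol if it alone falls and add-back normalizes both it and fluorescence. Findings vary between laboratories, so check your own cells.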